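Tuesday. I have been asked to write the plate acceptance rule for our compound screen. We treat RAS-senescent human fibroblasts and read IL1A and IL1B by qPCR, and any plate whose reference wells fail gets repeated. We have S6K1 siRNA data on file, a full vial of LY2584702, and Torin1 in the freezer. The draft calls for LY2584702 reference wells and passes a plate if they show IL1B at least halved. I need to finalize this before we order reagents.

That rule would make me discard good plates. Knockdown is a poor guide to this drug: losing S6K1 or S6K2 lowers cytokines while hardly touching phospho-S6, whereas LY2584702 shuts down phospho-S6 and only nudges IL1A and IL1B. Even a blank phospho-S6 lane would not justify the cutoff. I should assume perhaps 20% suppression, about a third of a cycle, which well-to-well noise could hide.

I will use 25 nM Torin1 as the reference and derive the cutoff from its own pilot plates. The weak drug response is known from only one model, so LY2584702 goes on those plates too.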